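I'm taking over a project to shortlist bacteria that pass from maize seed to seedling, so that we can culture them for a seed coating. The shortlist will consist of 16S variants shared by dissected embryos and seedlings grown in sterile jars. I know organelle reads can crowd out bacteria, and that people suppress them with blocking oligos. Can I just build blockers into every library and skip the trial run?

No, I can't. Organelle rRNA genes do amplify alongside bacterial ones, and blockers enrich bacteria some twentyfold in tomato galls. But outcomes vary between labs, and maize embryos gain little. If my embryo libraries stay mostly plant, I'll miss transmitted bacteria and leave good candidates off the shortlist.

First I'll sequence three extracts per tissue, plus a blank, with 799F/1193R and gel purification of the bacterial band. That alone is enough for some plants. Where maize reads dominate, I'll repeat the first PCR on the same DNA with maize-matched, 3′ C3-spacer oligos against the organelles responsible. I want to see the bacterial proportion climb. Since the oligos could also hold back a few bacteria, I'll look for variants that repeatedly vanish after subsampling to equal bacterial counts.

Should the embryos barely improve, a redesign is worth a try. A peptide nucleic acid clamp is a weak fallback, as it also does poorly in this tissue. Failing those, I'll buy more reads, dividing the bacterial depth I need by my worst bacterial fraction. The full run waits for this pilot.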